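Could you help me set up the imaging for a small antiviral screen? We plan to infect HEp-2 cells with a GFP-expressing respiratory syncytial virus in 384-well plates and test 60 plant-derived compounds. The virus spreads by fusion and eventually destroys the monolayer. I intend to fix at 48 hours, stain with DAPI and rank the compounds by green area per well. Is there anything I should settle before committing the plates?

First find out whether green area captures the syncytia in your wells. With another fusing reporter virus, MHV-A59-GFP in L929 cells, some syncytia have no GFP, so a green-only score treats their nuclei as uninfected. Loss of GFP from dying cells is the likely cause. The observation hasn't been quantified, and whether it extends to RSV is an open question.

1. Run a pilot at your screening dose, imaging GFP and Annexin V hourly for 48 hours, or longer if GFP is still rising. Choose a time near maximum GFP, before Annexin V climbs steeply. The MHV peak of 20–24 hours at an MOI of 0.1 is no guide to yours.
2. At that endpoint, detect syncytia using only DAPI. Start with unusually tight clusters of nuclei more than 40 μm across, and adjust for HEp-2 cells. This finds clusters however dim they are.
3. Check that the outlines match syncytia you recognize by eye, that uninfected wells yield few hits, and that a known RSV inhibitor lowers the count toward that background.
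4. Count GFP-negative clusters in infected wells and in uninfected wells of equal density. Ideally, stain for RSV antigen too, since an ordinary clump can resemble a syncytium.
5. Tabulate syncytia, GFP area and cell number for each pilot well.

Is this sure to give you a better ranking? No. Syncytium counts respond to antiviral treatment in the MHV assay, but even there they haven't been shown to improve accuracy over GFP alone. Nor is earlier fixation guaranteed to prevent dark syncytia.

Let the pilot settle it. If uninfected wells have just as many dark clusters, retune the detection or use antigen staining. If dark clusters are rare, screen with GFP and nuclear counts. If they are common and confined to infected wells, carry all three readouts through the screen.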